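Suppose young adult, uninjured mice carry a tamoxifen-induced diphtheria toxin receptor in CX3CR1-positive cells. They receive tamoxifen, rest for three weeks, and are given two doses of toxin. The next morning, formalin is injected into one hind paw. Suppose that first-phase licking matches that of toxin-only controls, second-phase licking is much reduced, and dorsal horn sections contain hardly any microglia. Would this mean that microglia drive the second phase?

This result would implicate CX3CR1-positive cells without singling out microglia. In such mice, toxin can also deplete dorsal root ganglion (DRG) macrophages, so testing within two days risks measuring both losses. The three-week rest protects populations that are replaced in that time, such as blood monocytes, while long-lived recombined cells stay vulnerable.

The spared first phase does not settle the matter. Macrophage depletion with clodronate can give the same pattern, although the affected phase varies between labs.

The main change to make is the test day. By day 3 after the last toxin dose, DRG macrophage numbers can be near normal, while spinal microglia can remain largely absent through day 4. This timing rests on cell counts, and whether it changes behavioural results is not established.

Give four intraperitoneal tamoxifen doses of 150 mg/kg, 48 hours apart, and wait at least three weeks. Start with two toxin doses of 50 µg/kg, also 48 hours apart. In a pilot, stain dorsal horn and lumbar DRG for Iba1, and paw skin for F4/80, on days 2 and 3 against toxin-only controls. If only microglia are depleted throughout, including on your original test day, keep the original schedule. If DRG or skin counts dip, find a day when they have recovered and microglia remain low, sampling later if necessary.

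Inject formalin and score behaviour on that day alongside toxin-only controls, then stain the same three tissues from the tested mice. Normal counts do not prove normal function, since the returning cells could be inflammatory monocytes. Nor does this schedule separate spinal from brain microglial loss.

Attribute the reduction to microglia only if it appears when DRG and skin counts are normal and microglia are depleted. If no such window exists, report an effect of the combined loss or add a more selective method.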